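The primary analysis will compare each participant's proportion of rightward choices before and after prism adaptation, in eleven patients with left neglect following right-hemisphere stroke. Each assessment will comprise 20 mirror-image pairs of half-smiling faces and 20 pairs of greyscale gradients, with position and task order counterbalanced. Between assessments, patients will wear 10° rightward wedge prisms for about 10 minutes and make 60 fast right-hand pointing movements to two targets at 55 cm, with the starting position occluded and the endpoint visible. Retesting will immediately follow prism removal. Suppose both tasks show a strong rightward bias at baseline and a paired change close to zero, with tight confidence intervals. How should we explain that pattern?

My first thought is whether the patients would actually adapt, since no after-effect measurement is described. To explain a tight group null, adaptation would have to fail in most of them. Yet 60 fast movements through 10° prisms with visible endpoint error is a standard, effective exposure, and this largely cerebellar learning is usually preserved in neglect. Forty immediate judgements should also finish before it fades. Widespread failure seems unlikely, although a few pointing trials without visual feedback, before exposure and after retesting, would document the leftward after-effect.

I also wonder whether extreme bias could hide improvement. That would matter if nearly everyone chose rightward on virtually every trial, which the individual scores will show. Otherwise, there is ample room for a useful shift to register on at least one task.

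I would therefore explain the pattern as a rightward perceptual preference that resists a single session of prism adaptation. Prisms chiefly recalibrate visuomotor mapping and can alter pointing or exploration without changing how strongly each side of a stimulus weighs in a judgement. Agreement between faces and gradients argues against a face-specific explanation. I would not conclude that prisms fail to help other aspects of neglect, and I would claim a demonstrated dissociation only with the after-effect measured.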